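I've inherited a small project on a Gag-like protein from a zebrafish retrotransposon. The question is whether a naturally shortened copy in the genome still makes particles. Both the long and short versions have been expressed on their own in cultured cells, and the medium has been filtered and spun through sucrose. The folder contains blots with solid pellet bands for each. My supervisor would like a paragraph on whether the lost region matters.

First I'll get thin-section electron micrographs of cells producing the short copy, beside the long copy and empty vector. I need to see buds and free shells before saying that the region doesn't matter. Badly assembled protein might ride out on membrane fragments and give exactly these bands. The precedent is slim and involves another Gag, so I have to look for myself. If the sections lack shells, I'll image the pellet too. Meanwhile, my paragraph will say that the short protein pellets and its ability to form particles is unresolved.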